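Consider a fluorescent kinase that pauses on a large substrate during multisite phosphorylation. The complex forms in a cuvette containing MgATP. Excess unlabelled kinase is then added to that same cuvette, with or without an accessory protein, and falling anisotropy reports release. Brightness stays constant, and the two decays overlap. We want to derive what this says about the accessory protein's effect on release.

Suppose ADP departure limits release at rate k. If a fraction E has been emptied beforehand, ATP releases it almost instantly, leaving F(t) ≈ (1 − E)exp(−kt). Nucleotide-free washing can make E large, hiding regulation of k unless ADP and Mg²⁺ are restored first.

Here the complex stays in its original reaction mixture, so nothing strips its nucleotide and E is negligible. Thus F(t) = exp(−kt). Scale anisotropy between its initial and free values, fit k, and compare directly. Matching rates mean the accessory protein does not detectably accelerate release here.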